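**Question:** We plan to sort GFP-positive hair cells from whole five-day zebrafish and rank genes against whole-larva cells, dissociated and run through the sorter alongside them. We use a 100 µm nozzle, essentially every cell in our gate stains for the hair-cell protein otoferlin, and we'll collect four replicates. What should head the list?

**Best answer:** Many would predict stress genes, but your reference gets the same handling, so the shared response should largely cancel.

A subtler issue is that one signal picks your cells out of an entire animal. Anything else giving that signal comes too, and its products get credited to your target. In larval sorts, pancreatic enzymes can outrank real markers, probably because a few digestive cells enter the gate loaded with transcripts found nowhere else.

That requires a second population in the tube, though. Looking green wouldn't exclude one, but otoferlin identifies your cells independently of the reporter, and it accounts for essentially all of them.

So expect abundant, hair-cell-restricted transcripts at the top. Keep your gate, run the four replicates and choose candidates from the leading genes as usual.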